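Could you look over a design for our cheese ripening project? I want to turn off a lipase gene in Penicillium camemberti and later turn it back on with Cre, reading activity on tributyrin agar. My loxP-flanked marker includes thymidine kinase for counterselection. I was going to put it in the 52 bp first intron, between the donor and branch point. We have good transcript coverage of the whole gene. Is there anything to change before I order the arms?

Yes, move the insertion to roughly 7 bp ahead of the start codon, keeping every native base. Both positions can shut the gene down, but they may differ greatly once the marker is gone. One loxP stays behind, and an intron as small as yours may not tolerate it, even though you have spared the splice signals. Disturbed splicing is a plausible but unproven reason. The upstream position can give almost normal activity.

Draw the final allele before ordering. The two loxP sites must run in the same direction, and what remains should contain minimal linker and no extra start codon.

Purify your transformant and make sure lipase activity drops. Then treat protoplasts with and without Cre and plate on fluorodeoxyuridine. About 60 µg/L is a starting point to titrate for your species. Identify excisants using a primer on each side and a third within the marker, looking for a single band longer than wild type by the scar's length.

This advice has a thin basis, and other groups' experience is mixed. Check it by inoculating several excisants, their parent and the wild type equally, then following when clearing starts and how far it spreads.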